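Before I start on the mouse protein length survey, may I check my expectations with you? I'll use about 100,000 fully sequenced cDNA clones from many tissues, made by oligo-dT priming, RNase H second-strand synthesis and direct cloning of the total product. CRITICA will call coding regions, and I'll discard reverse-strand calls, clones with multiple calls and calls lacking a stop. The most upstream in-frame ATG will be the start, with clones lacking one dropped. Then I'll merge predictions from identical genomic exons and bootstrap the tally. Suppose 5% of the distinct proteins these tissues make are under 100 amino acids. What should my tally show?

At first glance you should get 5% back, since CRITICA finds the coding regions and merging removes redundancy. But that assumes each clone reaches the real start codon, and nothing in your library preparation selects for complete 5′ ends. Reverse transcriptase starts at the poly(A) tail and often stops early, and you are cloning everything it makes.

What happens to a clone that begins inside a long coding region? It has authentic coding sequence, the right strand and a real stop, so it passes your filters. Methionine turns up roughly every 45 codons, so it usually has an internal ATG too, which you would take as the start. Merging won't reliably rescue it, because its coding exons differ from those of the complete clone. Different truncations of one gene could even count several times.

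Would there be enough to matter? As a rough illustration, if a third of coding clones begin inside the coding region and a quarter of those leave under 100 codons, about 8% become false short proteins. That already exceeds your true signal, and bootstrapping would only put a tight interval around the wrong number.

So expect well above 5%, plausibly double or more. Use cap-selected clones, or require evidence for each start, such as an upstream in-frame stop or a mapped transcription start site, and remove calls that are just the C-terminal ends of longer proteins.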